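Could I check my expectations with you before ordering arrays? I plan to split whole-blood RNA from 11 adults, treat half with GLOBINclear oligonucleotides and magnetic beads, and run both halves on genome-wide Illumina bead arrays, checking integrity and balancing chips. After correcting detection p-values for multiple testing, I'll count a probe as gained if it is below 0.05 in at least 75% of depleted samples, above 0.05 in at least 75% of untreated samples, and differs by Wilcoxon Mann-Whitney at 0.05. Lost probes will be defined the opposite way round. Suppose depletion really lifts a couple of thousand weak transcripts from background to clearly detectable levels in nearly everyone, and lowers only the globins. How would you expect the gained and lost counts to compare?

With tens of thousands of probes, could noise alone produce a long gained list? A probe must be detected in at least 9 of 11 depleted samples and missed in at least 9 of 11 untreated ones. Even for a borderline probe behaving like a coin toss, that happens roughly once in a thousand, so several thousand such probes would contribute only a handful, equally in either direction. Your truly lifted transcripts should mostly pass all three criteria. Only globins fall, and the major ones are so abundant that they will probably remain detectable. I'd expect gains to vastly outnumber losses, with roughly a couple of thousand gained and few or none lost.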